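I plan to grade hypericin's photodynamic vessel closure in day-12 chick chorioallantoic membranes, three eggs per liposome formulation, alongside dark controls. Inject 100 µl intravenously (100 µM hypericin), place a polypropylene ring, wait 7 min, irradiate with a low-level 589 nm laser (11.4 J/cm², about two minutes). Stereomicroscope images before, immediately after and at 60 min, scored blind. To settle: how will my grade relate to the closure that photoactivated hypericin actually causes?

Let's put the doses on the board. We inject 10 nmol of hypericin into very roughly 1 to 2 mL of blood, giving 5 to 10 µM before redistribution. Circulation should mix it well within seven minutes. We then deliver about 95 mW/cm² near hypericin's strong absorption peak, in a membrane built for oxygen exchange. That is a credible photodynamic dose.

Could the laser close vessels by itself? Haemoglobin absorbs at 589 nm, and pulsed lasers coagulate vessels at similar fluences. However, they deliver their energy in about a millisecond. A 100 µm vessel sheds heat in roughly ten milliseconds, and we spread our dose over 120 seconds, about ten thousand times longer. We would expect the field to warm by a few degrees at most, whereas coagulation needs a rise of twenty or more.

Could the injection or carrier do it? We add roughly 5 to 10% to the blood volume, which may briefly alter flow but should not occlude vessels. Ordinary liposomal lipids barely absorb yellow light, so they offer little route to an interaction with the laser. Any injection or carrier damage would also appear in our dark controls, provided we keep their imaging brief and dim, and it would not respect the edge of the illuminated spot.

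So we should expect the grade to track real hypericin-mediated closure, with little contribution from light or carrier alone. The immediate image will capture early constriction and stasis, while the 60-minute image should better reflect developed occlusion, with dark controls remaining open. Irradiated empty liposomes would confirm the attribution, but are unlikely to change it. We can read the grade as an ordinal measure of closure within that first hour.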